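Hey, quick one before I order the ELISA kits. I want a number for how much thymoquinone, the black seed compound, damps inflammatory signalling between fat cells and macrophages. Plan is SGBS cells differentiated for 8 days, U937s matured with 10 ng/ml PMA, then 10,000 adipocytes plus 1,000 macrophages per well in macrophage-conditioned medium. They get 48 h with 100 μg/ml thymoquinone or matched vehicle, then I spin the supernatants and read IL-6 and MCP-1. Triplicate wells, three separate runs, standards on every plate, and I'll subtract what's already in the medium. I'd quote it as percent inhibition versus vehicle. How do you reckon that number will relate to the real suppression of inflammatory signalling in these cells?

If I imagine this giving a wrong answer despite clean standards and tight triplicates, I end up at the dose, because nothing here checks that the cells survive. Thymoquinone is about 164 g/mol, so 100 μg/ml is roughly 600 μM. It's a reactive quinone that depletes glutathione and causes oxidative stress, and it commonly kills cultured cells at tens of micromolar.

Could these cells escape? Serum binding and uptake into lipid droplets might soften the exposure, but I'd need around tenfold protection or more, lasting 48 hours. That seems unlikely, especially for the U937s. Vehicle wells would keep secreting while treated wells died, and spinning would remove the debris. Subtracting the conditioned medium's cytokines wouldn't reveal any of this.

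So I expect your number to approach 100% inhibition and greatly overstate real suppression, mostly reflecting cell death. Normalising to viability won't rescue wells that are nearly all dead. Before ordering kits, I'd run roughly 1–50 μM for 48 hours in the same medium, using live/dead imaging on each cell type, since adipocytes would mask macrophage loss in a pooled readout. Then I'd measure IL-6 and MCP-1 only at doses that keep both above about 90% of vehicle survival.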